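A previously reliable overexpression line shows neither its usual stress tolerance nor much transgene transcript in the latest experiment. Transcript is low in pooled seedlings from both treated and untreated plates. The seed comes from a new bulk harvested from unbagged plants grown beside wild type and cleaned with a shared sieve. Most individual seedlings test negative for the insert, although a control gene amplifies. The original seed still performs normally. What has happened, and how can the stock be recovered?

The new bulk is almost certainly contaminated with wild-type seed, from the shared sieve, neighbouring plants shedding into the harvest, or a mislabelled parent. That dilutes both transcript and tolerance. Silencing would leave the insert detectable, and wild-type pollen on a homozygous mother would still give insert-positive offspring. Even a selfed hemizygous parent should give about three-quarters positives.

1. Set the bulk aside and flag every experiment that used it.
2. Genotype about 20 seedlings from each stock together, with wild-type and water controls. The original should be entirely positive if homozygous.
3. Grow eight to ten confirmed plants from the original seed, away from wild type, and bag or sleeve them before flowering.
4. Harvest each separately onto fresh paper, using a dedicated or thoroughly cleaned sieve.
5. Test 50 to 100 progeny per plant on selection, or about 24 by PCR, and keep families that are entirely positive.
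6. Confirm transcript and tolerance against the original stock, with wild-type seed produced at the same time, before pooling.

If original seed is scarce, rescue positive seedlings from the bulk, self them and test their progeny the same way, since some may be hemizygous. Keep a dry, cold master tube for starting every future bulk, and spot-check each harvest before use.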